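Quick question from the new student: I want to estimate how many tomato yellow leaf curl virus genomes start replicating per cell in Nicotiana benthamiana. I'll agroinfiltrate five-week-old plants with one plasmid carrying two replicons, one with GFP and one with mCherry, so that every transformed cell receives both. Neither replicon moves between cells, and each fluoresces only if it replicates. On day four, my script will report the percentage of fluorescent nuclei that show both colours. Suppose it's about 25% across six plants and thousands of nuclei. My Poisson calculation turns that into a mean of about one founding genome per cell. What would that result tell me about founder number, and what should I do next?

Let's follow the two replicons from the bacterium to the spreadsheet. They arrive on one piece of DNA, so we needn't worry about cells receiving only one. Each must then be released, circularize and replicate. If founders arise independently, with equal chances for each colour, a total mean of one leaves each colour absent from about 60% of cells. That gives 16% dual, 48% single and 36% dark, so a quarter of the fluorescent nuclei show both. The arithmetic holds, and it already allows for the dark cells we never count.

But sharing a plasmid only guarantees equal delivery. The replicons sit in different positions, carry different inserts and may be released or copied at different rates. Their proteins also have to mature and cross separate detection thresholds. Four days is ample for maturation in an early starter, and neither replicon can arrive from a neighbour, but nothing so far makes green and red equally likely to be scored.

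Then the script pools green-only with red-only nuclei, and this is where we lose something essential. Suppose green averaged five founders per cell and red only 0.3. Nearly every nucleus would be green and about a quarter would also be red. We would get the same 25% with five times the founders, and six plants would simply reproduce the ambiguity. Kept separate, the counts expose it, because the balanced model predicts about 37.5% of each single colour.

Even balanced counts could miss a late starter swamped by an established competitor. That limits us to founders that become detectable, which we can state without another experiment.

The 25% alone would not establish one founder per cell. I'm sure it is ambiguous, though colour imbalance is only a risk. Have the script report green-only, red-only and dual nuclei for each plant, then fit a separate Poisson mean for each colour and add them. Report the sum as detectable founders, which will be about one if the single-colour classes are similar.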